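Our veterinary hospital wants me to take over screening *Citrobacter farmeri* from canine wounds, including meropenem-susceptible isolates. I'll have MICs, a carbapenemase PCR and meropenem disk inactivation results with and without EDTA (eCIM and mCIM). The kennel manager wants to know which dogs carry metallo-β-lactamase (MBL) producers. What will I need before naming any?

I should check for a problem known in *C. sedlakii*, where susceptible isolates with extra SED-1 gene copies can be double positive without an MBL. Whether that extends to my species is unsettled. Yet genuine MBLs can also look susceptible and evade PCR.

So double positives lacking an MBL gene get another mCIM, comparing imipenem with imipenem-relebactam against KPC, NDM and negative controls. Even a partly restored zone points toward a serine enzyme, without ruling out KPC. I'll sequence unresolved isolates, and keep those dogs under barrier nursing with the class marked unconfirmed meanwhile.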